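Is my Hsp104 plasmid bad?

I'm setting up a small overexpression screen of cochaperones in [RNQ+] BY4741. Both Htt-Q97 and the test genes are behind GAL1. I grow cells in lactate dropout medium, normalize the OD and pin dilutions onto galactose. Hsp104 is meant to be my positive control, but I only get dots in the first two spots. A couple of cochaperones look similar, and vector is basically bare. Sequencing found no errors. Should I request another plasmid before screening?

The standard routine is to plate uninduced cells and ignore stray colonies as escapers, and its flaw is that it misses suppressors that need time. About half the cells expressing Q97 strongly have aggregates by four hours, while your Hsp104 is only starting to act. A good plasmid can give exactly those dots.

Add an overnight galactose step before pinning. Real suppressors can then grow as smooth patches while inactive constructs stay inhibited, probably because Rnq1 seeds dwindle and protected cells take over. Here is what I would do:

1. Start over with new transformants from the same [RNQ+] stock, all handled alike. A suppressor strain kept going for ages may already lack seeds.
2. Grow several per construct, including vector and Hsp104, in lactate dropout at 30°C.
3. Put some of each into dropout with 2% galactose overnight, and let the rest continue in lactate.
4. Normalize the OD and pin tenfold dilutions of both onto galactose and glucose dropout plates.
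5. Pick hits mainly from the galactose precultures, requiring repeatable, even growth above vector treated the same way. Don't reject uneven glucose rows, since Q97 kills some cells overnight.
6. Count the dots from the lactate cultures. If they keep appearing with a cochaperone and not with vector, they count in its favor.
7. Retransform the winners and blot for Q97, because escapers can expand overnight too.
8. Check how Rnq1 splits between supernatant and pellet. To see whether a hit erodes seeds by itself, express it without Q97 and compare soluble Rnq1 against vector on days one and seven. Seed loss would not prove that it protects cells still carrying the prion.

This hasn't been checked for many genes, so run your two controls both ways first. Tune the induction until Hsp104 fills its spots and vector doesn't. Avoid extended passaging, since a week in galactose can increase soluble Rnq1 even in controls.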